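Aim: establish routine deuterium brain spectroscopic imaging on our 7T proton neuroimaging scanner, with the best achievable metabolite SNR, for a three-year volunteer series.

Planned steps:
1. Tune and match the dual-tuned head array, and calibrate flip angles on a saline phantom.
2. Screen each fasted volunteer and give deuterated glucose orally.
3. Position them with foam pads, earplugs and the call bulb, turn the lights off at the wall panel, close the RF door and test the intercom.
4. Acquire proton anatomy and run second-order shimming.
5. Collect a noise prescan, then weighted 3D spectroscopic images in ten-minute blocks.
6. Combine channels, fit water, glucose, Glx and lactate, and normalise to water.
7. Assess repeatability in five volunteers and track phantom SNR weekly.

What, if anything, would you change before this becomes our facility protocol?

The swallowed glucose keeps changing form while the volunteer is positioned and shimmed. It leaves the stomach at a variable rate, enters the brain and labels Glx over roughly one to two hours. Setup therefore wastes little metabolite signal, although stopping early would miss the strongest Glx. Ten-minute blocks are short enough to follow these changes.

Meanwhile, metabolism throughout the body transfers deuterium into water. By the first block, brain water may already exceed natural abundance, and it keeps rising. Dividing by this signal makes each result depend on elapsed time and whole-body glucose handling, so faster metabolism could partly conceal itself. Because dosing precedes all imaging, no unlabelled reference is available.

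The nuclei then emit their weak signal near 46 MHz, in a room commissioned for reception near 300 MHz. Lighting drivers, the intercom and other electronics can be quiet at the proton frequency yet noisy at the deuterium frequency. Closing the door does not exclude internal sources, and a wall panel may darken lamps while leaving their drivers powered. The noise prescan helps channel combination, but neither it nor weekly phantom tracking would necessarily expose a broadband penalty present from the first day.

Other concerns carry less weight. Saline calibration should transfer adequately at this low frequency if the phantom loads the coil like a head. Proton shimming corrects the same static field that deuterium experiences, and padding is reasonable for such large voxels.

Two changes are warranted before adoption. First, acquire a pre-dose deuterium water image as the reference, with matched positioning, and compare metabolites against it in a fixed window, roughly 90 to 120 minutes after dosing. Second, compare deuterium noise with room equipment in its scanning state and electrically isolated, then remedy any source found. Bias from the rising water reference is very likely, whereas interference is only a possibility, though one cheap to exclude before three years of scanning.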